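What does an undamaged cell layer prove? Less than I thought. Mild Newcastle disease vaccine vectors can infect some cell lines while scarcely altering their appearance, so counting visibly damaged wells underestimates the dose.

My other reading concerned T cell receptors. Cells that recognise normal tissue may release killing granules but little of the cytokine TNFα, which probably needs a stronger stimulus. Both assays wait for a consequence that needn't follow.

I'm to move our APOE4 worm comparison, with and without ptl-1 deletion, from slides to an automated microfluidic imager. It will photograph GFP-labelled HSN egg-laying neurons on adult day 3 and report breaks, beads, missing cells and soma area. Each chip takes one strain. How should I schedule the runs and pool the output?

The software waits for a consequence too. Fragmentation is its damaged well or its TNFα, and an injured but continuous axon gets through. Pooling would give me a precise underestimate and might hide rescue. Fragmentation does sometimes track dysfunction at this age, but its inconsistency is unexplained.

On slides, proximal axons with kinks, hooks or extra length track dysfunction and its rescue. They resemble guidance defects but accumulate in adults. Soma area is confounded by the deletion itself. Squeezing worms into channels might change axon shape, so validation goes first in my schedule.

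I'll start FUdR at mid-to-late L4 and score paths in 80–100 animals per genotype, on chips and slides, including control and deletion-only strains. Classical signs stay separate, with apparent losses checked by differential interference contrast because both genetic changes dim GFP. I'll pool abnormal-path counts once runs rank the genotypes as internal hatching does in fertile siblings.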